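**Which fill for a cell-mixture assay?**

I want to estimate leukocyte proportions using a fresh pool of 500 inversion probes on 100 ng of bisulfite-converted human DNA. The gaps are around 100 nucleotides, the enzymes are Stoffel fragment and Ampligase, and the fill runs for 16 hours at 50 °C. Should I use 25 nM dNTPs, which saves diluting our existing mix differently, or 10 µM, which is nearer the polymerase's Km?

**Best answer**

The Km argument assumes that whatever speeds one step improves the finished product. Processes with several cooperating steps often do best at moderate drive. A freezer mill, for instance, can grind dried root more coarsely at top speed, possibly because its impactor is reversed before completing each stroke.

For you, nucleotide concentration is the speed dial and correct circles are the fine powder. At 10 µM you risk mostly empty or chimeric products, leaving too few markers to resolve cell types. Inserts can already become scarce at 500 nM, perhaps because the polymerase displaces the arm awaiting ligation.

I'd take 25 nM, inside the suggested starting range of 5–50 nM, and keep your time and temperature. Reports conflict, so sequence a trial at 5, 25, 50 and 500 nM before committing samples. Judge it by insert fraction and the number of targets covered. Include spare markers for each cell type, since only about half of an unbalanced pool may be usable.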